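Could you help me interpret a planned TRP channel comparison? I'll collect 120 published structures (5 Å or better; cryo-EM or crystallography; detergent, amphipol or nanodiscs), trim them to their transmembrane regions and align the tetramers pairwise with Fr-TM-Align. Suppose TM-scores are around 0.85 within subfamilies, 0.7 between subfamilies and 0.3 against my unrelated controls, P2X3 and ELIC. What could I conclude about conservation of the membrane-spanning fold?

Let's start with what the score responds to: distances between matched alpha carbons, scaled to protein length. For a tetramer of several hundred to a thousand residues, that distance scale is roughly 9 to 11 Å. We are therefore measuring helix arrangement and subunit packing, with little sensitivity to side chains or modest coordinate errors.

Could preparation create the pattern? Crystal contacts, detergents and nanodiscs can shift helices or alter gating state, typically by a few ångströms. That could reorder close neighbours, especially if a subfamily was mostly solved one way. But bridging 0.7 and 0.3 would take wholesale rearrangement, and a shared detergent cannot make unrelated proteins adopt the same elaborate fold. Comparing the same channel across preparations would show how much of the smaller gap, 0.85 versus 0.7, is technical.

Could any bundle of membrane helices score well? If there were no shared fold, we would expect comparisons between subfamilies to fall towards the controls. P2X3 is a trimer and ELIC a pentamer, so their mismatched symmetry makes that baseline somewhat generous. Still, 0.7 across most of a tetramer is far beyond generic helix packing, provided we use consistent length normalisation and subunit order.

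So we could conclude that the sampled TRP subfamilies share a conserved transmembrane fold and tetrameric architecture, with closer resemblance within subfamilies. That would not establish identical gating or a fold unique to TRPs, since voltage-gated potassium channels share the same general six-helix design.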